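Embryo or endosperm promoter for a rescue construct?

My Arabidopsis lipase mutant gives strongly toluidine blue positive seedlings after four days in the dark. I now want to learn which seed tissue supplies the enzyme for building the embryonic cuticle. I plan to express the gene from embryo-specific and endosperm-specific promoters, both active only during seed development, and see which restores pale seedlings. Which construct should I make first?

Best answer: You could get no rescue from either and wrongly dismiss both tissues, when there was never an embryonic leak to repair. Etiolated seedlings can be permeable even when the embryos they came from excluded dye normally.

Before cloning, date flowers on mutant and wild-type plants and collect seeds whose embryos have reached full size but have not begun drying. Check the stage in both lines. Normal embryos take up dye until exclusion sets in from about mid torpedo, so early sampling can conceal a defect or make a delay resemble one. A wild-type staining series will give you the right day.

Remove many embryos with fine forceps and transfer the intact ones to baskets. Dip for one minute in 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20, pass through five changes of tap water, and compare the proportion and area stained.

If mutant embryos leak while wild type stays mostly clear, build both constructs and score rescue in embryos too. If they match wild type, this dye gives no evidence of an embryonic defect, and a promoter active after germination deserves testing.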